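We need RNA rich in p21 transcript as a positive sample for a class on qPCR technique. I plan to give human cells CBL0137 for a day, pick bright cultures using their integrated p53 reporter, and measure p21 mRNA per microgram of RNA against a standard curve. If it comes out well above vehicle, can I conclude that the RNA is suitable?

You are backing one transcriptional readout with another, and such pairs can mislead together when something unexpected drives both. Histone-evicting intercalators like yours can activate the reporter without p53, and at least one induces its natural targets too. That finding varies among labs, so anyone claiming p53 activation should check with matched knockouts and an etoposide control.

The error, though, lies in naming the cause of the induction, and your class needs only the transcript. You will measure its abundance directly, and it amplifies equally well whatever prompted the cell to make it. If p21 is well above vehicle, aliquot the RNA and use it.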